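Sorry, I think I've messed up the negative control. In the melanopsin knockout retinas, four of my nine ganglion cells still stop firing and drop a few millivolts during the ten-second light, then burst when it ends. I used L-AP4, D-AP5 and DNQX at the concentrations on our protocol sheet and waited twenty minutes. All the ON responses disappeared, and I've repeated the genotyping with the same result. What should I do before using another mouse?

I doubt you've messed up. A pause during light followed by a burst is a typical OFF response, and melanopsin knockouts still have working rods and cones. L-AP4 has silenced the ON pathway, but DNQX is probably leaving some kainate transmission to OFF bipolar cells, which can happen even with correctly prepared 40 µM DNQX. It doesn't occur in every preparation, so confirm it in yours:

1. Check your existing traces. If those four still respond within about 200 ms, incomplete block is very likely. That includes apparent ON cells, since L-AP4 can unmask OFF input.
2. Check the DNQX dilution and look for precipitate. Make fresh stock, remembering that the free acid needs DMSO, and confirm flow of around 4 to 6 mL/min.
3. Get a GluK1 kainate antagonist, either ACET (use 1 µM) or UBP310 (10 µM).
4. Test it on spare retina from a colleague, since wild type will do. Find an OFF cell that responds stably in your usual mix, then add the antagonist for 10 to 15 minutes. Record membrane voltage, as spikes alone can miss a small leak. Losing the hyperpolarization, pause and burst confirms the explanation.
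5. If they persist, replace DNQX with 20 to 50 µM NBQX and remove more vitreous to improve access.

Keep all nine recordings, because your control has revealed a likely gap in the protocol. Use the revised mix in both genotypes, and check earlier wild-type recordings for the same pattern.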